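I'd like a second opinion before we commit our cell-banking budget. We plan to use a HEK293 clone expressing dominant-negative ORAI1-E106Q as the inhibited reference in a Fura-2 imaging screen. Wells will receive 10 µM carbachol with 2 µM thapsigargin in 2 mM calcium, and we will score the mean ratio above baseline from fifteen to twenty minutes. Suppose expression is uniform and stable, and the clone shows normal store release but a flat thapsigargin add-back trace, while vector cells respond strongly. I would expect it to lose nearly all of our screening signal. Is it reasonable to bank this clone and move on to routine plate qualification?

The clone was validated with thapsigargin alone, while the screen adds carbachol, so the issue is whether muscarinic stimulation produces a late calcium signal that escapes ORAI1-E106Q.

Carbachol will accelerate store release through IP3 receptors, and the clone should retain that early peak. With SERCA blocked, however, the stores cannot refill to sustain oscillations, and plasma membrane pumps should clear the released calcium well before fifteen minutes. Little of it should reach the scoring window.

Receptor stimulation could also open other entry routes. Arachidonate-regulated channels contain ORAI1, so the pore mutant should suppress them too, and its ability to assemble with ORAI2 and ORAI3 limits escape through those subunits. Diacylglycerol-sensitive TRPC channels would matter in cells overexpressing them, but their native contribution to sustained bulk calcium in HEK293 cells is generally small beside store-operated entry. Moderate carbachol and a late readout give little reason to expect otherwise.

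The remaining concern is whether the flat trace reflects a defective clone or a failed measurement. Normal store release shows that the cells have filled stores, respond to thapsigargin and report calcium through Fura-2. The strong vector response validates the add-back, and uniform, stable expression makes an uninhibited subpopulation unlikely.

The clone should therefore, with high confidence, lose nearly all of the signal above baseline between fifteen and twenty minutes. Banking it and moving on to routine plate qualification is reasonable.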